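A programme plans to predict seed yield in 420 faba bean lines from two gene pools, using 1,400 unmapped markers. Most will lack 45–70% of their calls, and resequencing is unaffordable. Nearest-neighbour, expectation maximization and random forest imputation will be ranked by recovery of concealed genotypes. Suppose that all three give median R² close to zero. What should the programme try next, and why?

The ranking measures an intermediate product, item by item, whereas the goal depends on the whole set. Where an analysis integrates over many uncertain values, a slight tendency in the right direction can survive even though no single value is trustworthy.

The items here are genotype calls, and the model integrates them into relationships among lines. Imputed calls probably hold some relationship signal despite their errors, while mean filling draws all lines toward a common centre. Declaring all three methods failures and reverting to means could therefore sacrifice accuracy. Removing the incomplete markers would leave very few to work with.

The programme should next test the same methods on the trait. In wheat, barley and maize, the predictive lead of multivariate imputation over means tends to be greatest when missingness is high and recovery is lowest, so near-zero R² does not disqualify an imputer. Whether faba bean benefits has to be checked.

Retain markers with up to about 70% missing. With each method, impute all lines jointly, excluding yield data and leaving the estimates unrounded. Add a mean-filled matrix as the baseline, and evaluate all four with one prediction model on a shared set of repeated folds. Examine accuracy within each gene pool, since merely distinguishing the pools can flatter a model. Adopt the method that best predicts withheld seed yields, and settle for means only if none improves on them.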